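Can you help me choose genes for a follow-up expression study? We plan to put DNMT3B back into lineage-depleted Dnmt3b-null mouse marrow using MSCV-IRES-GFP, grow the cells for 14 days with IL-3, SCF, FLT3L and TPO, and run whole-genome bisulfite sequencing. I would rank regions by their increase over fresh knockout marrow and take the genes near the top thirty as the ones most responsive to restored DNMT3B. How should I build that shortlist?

Dnmt3b-null marrow cells finish two weeks of this culture with more methylation at their hypomethylated regions than fresh knockout marrow, even when the vector is empty. Your proposed ranking therefore mixes the response to DNMT3B with background gain, and you could spend the follow-up on genes whose methylation owes nothing to your construct.

Build the correction into the sequencing experiment. Split each marrow preparation among empty vector, DNMT3B, and wild-type DNMT3A1 as a positive control. Grow them side by side and sort GFP-positive cells together on day 14. Use fresh knockout versus fresh wild-type marrow to define the eligible regions, then measure those regions in each culture.

For every region, subtract the empty-vector value from the DNMT3B value within each preparation, and test that difference across mice with correction for multiple comparisons. Leave out regions that rise equally in both arms, however large their increase over fresh marrow. Rank the regions that pass by their gain above empty vector, and take genes near the best thirty, at most, into the expression study.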